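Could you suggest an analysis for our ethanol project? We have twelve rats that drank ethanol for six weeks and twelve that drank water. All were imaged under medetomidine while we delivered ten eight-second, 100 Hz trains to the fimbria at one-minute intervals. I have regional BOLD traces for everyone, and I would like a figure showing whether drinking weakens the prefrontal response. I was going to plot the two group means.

Your first 100 Hz train probably triggers afterdischarges in about half the rats. Their prefrontal responses can stay weaker even on late trains, so a chance excess among drinkers could resemble ethanol damage. With group identities hidden, sort sessions by whether the first hippocampal response recovers promptly or lingers. Carry that label over to the prefrontal data, average trains five through ten per rat, and plot ethanol against water within each class. Show the counts and pooled means alongside, because ethanol could itself alter afterdischarge probability. Evidence for this marker is limited, so record field potentials if you can.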